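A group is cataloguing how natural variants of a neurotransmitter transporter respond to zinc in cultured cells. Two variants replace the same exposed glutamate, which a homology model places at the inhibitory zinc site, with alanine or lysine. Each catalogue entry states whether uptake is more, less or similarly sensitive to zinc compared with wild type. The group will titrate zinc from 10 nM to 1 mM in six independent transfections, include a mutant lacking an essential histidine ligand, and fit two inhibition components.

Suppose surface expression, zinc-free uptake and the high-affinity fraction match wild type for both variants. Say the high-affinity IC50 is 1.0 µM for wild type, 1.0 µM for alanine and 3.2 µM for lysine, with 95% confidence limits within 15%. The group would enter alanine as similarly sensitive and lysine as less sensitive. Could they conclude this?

An apparent shift in zinc sensitivity can arise when a variant is expressed differently, transports poorly, or leads a two-component fit to trade one component's size against its IC50. Matching surface expression, zinc-free uptake and high-affinity fractions leave little room for those explanations. The titration also extends at least a hundredfold to either side of the reported values, and the histidine mutant provides a check on which component belongs to the known site.

Buffer constituents can bind zinc, so the free concentration may be lower than the amount added. In a shared assay, however, that affects all three proteins, and it would alter the absolute values without making only lysine require more zinc.

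The precision from six independent transfections is sufficient for both labels. Even taking opposite extremes of the confidence limits, the lysine IC50 lies about 2.4 to 4.3 times above wild type. The same calculation puts alanine between about 0.74 and 1.35 times wild type. Its similarity thus rests on a narrow interval, well separated from lysine, and is more than a failure to detect a difference.

The pattern does raise a question about the model. If this glutamate binds zinc directly, why does removing its carboxylate have no effect? It may simply lie near the site, where a lysine could repel the metal ion or disturb the local structure. Lysine might also shift the transporter's conformational balance. These data cannot distinguish among those mechanisms, and they would not justify calling the glutamate a zinc ligand. But the entries state only how each variant's uptake responds to zinc, which was measured directly. Both would remain correct even if the model had misplaced the residue entirely, so further mutants or structural work would not change them.

On the supposed results, the group can conclude this with good confidence. Alanine should be entered as similarly sensitive and lysine as less sensitive, reflecting its roughly threefold higher IC50 for high-affinity inhibition.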